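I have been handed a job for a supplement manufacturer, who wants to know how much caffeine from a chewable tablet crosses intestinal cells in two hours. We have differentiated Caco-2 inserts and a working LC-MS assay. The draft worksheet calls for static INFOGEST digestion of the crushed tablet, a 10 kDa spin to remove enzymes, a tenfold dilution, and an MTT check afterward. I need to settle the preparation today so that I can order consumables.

The filter is what I need to change. Even without intact enzymes, a 10 kDa filtrate can open the barrier at 1:10. MTT would probably miss that, and I would count leakage as absorption.

I will digest tablet and water side by side, clarify both at 4,500 × g for 10 minutes, and spin them through 3 kDa membranes at 4,000 × g for 60 minutes, all spins at 4°C. I will compare caffeine before and after ultrafiltration. After 0.22 µm filtration and storage at −80°C, the samples get diluted 1:10 in serum-free, phenol red-free DMEM.

My two-hour pilot needs transepithelial electrical resistance readings immediately before and after exposure. I will divide each treated after/before ratio by the medium-only after/before ratio and multiply by 100. That value and viability must both reach 80% of control, or I dilute further. I cannot assume 1:5 will be tolerated.

Experience elsewhere is mixed, and tablets may behave unlike foods, so I will test both cutoffs on my own inserts first.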